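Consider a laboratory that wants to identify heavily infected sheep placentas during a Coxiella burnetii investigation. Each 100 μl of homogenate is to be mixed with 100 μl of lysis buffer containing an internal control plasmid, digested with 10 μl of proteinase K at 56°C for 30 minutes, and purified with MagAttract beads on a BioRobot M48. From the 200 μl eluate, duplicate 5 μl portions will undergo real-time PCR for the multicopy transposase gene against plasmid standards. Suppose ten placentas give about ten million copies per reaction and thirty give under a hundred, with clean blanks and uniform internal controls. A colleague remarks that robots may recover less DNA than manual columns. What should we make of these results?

The fluorescence responds to amplifiable copies of the transposase sequence, whether from live or dead bacteria. Each reaction contains one fortieth of the eluate, so ten million copies corresponds to roughly four billion per millilitre of homogenate before allowing for losses. Without heavy infection, the expected result would be no signal or traces from environmental contamination or carryover. Neither could plausibly supply ten million copies alongside clean blanks, and related tick endosymbionts are not a credible source at that level in placenta.

Lower robotic recovery could hide some signal, but the groups differ by at least 100,000-fold. A loss of roughly twofold to tenfold would affect absolute loads and borderline detection without moving any sample between groups. The uniform internal controls argue against sample-specific purification failure or inhibition. A free plasmid does not test bacterial lysis, but lysis would have to fail almost completely in thirty samples while working in ten processed identically, which is implausible.

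Transposase copy number also varies between strains, by roughly an order of magnitude. This limits conversion to bacterial numbers but cannot explain the separation.

The ten placentas should therefore be reported as heavily infected with Coxiella burnetii, and the other thirty as having little or no detectable DNA in the tissue sampled. Trace positives could reflect light infection or contamination at lambing. Repeating the extractions on manual columns is unnecessary for this purpose.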